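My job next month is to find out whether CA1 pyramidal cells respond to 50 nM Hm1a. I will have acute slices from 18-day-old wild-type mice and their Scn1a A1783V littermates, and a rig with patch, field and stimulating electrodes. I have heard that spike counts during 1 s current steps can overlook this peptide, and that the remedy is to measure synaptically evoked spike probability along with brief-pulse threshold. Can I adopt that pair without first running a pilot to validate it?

Yes. This is the peptide, dose, age and region where it works. Step firing rates change little under Hm1a, yet wild-type pyramidal cells fire more often to a fixed synaptic stimulus, even with inhibition intact, and the stimulus they need falls by about half. Threshold drops a few millivolts, which most likely rescues inputs that were just failing while doing little to a sustained train.

Here is what I need to do in each cell.

1. I will record in whole-cell current clamp at −60 mV, using no more than ±50 pA of holding current and no synaptic blockers.
2. I will adjust Schaffer collateral stimulation until ten shocks at 1 Hz give four to six spikes. Starting near half leaves room to see a rise.
3. I will deliver 10 ms somatic pulses at rheobase and read threshold as the voltage where dV/dt reaches 10 mV/ms.
4. I will wash in 50 nM Hm1a and repeat both measurements. Above all, I must leave the stimulator alone, since resetting it to half firing would erase the probability change.
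5. I will record the fiber volley and field EPSP throughout. Hm1a can enlarge the field EPSP, and some of the extra spikes may owe their origin to changes upstream of my cell.
6. I will run vehicle recordings on the same schedule and compare changes between groups. Ten shocks are too few to label any one cell a responder.

The mutants make step 3 essential. In A1783V pyramidal cells, the synaptic test misses Hm1a although threshold still falls. With shocks alone I would wrongly call them insensitive, and with threshold alone I would overlook how they differ from their littermates.

I will skip the pilot and collect both measurements in both genotypes from the first day.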